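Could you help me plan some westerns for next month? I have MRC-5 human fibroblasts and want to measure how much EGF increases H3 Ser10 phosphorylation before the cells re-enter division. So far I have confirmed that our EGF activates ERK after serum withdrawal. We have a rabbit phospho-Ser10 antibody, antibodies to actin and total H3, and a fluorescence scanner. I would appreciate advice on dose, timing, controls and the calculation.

Get an antibody against the combined H3K9me2S10ph epitope and build the experiment around it. In starved fibroblasts, the measurable gain in phosphate is on tails dimethylated at lysine 9. Many ordinary Ser10 antibodies are blind to these, so yours could miss the entire response while passing phosphatase and positive controls.

1. Test both antibodies on nitrocellulose carrying 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tail peptides. Add phosphorylated K9me3 and acetylated versions if you can. The dual-mark antibody must bind its target alone. If your existing antibody also binds that peptide, it should report both forms together.
2. Starve the cells for about 24 hours. Verify matching cell cycle profiles across treatments, because mitotic cells contain abundant dual mark.
3. Give 750 pM EGF or vehicle for 30 minutes. Include earlier and later harvests in your pilot, as the signal fades after peaking.
4. Run parallel blots for the dual mark, conventional S10ph and total H3. Block with BSA and find each antibody's linear range. Do not substitute loss of K9me2, whose pool is too large to shift measurably.
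5. Divide each band by total H3 for acid extracts, or by actin for whole-cell lysates. Divide that value by the mean normalized vehicle value to obtain fold change.
6. Set replication from pilot variability, allowing for perhaps ten to twenty per condition. Present the marks separately, since intensities from different antibodies cannot be compared.
7. Confirm the pathway. Two hours of pretreatment with 5 µM SB747651A, or MSK2 knockdown, should prevent the rise, while MSK1 knockdown should spare it. Resolve remaining doubt by mass spectrometry of each modification combination.

The direct evidence is narrow and other groups' results are mixed, so use your pilot to check which mark rises in MRC-5. Even two flat blots would not exclude changes at individual promoters.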